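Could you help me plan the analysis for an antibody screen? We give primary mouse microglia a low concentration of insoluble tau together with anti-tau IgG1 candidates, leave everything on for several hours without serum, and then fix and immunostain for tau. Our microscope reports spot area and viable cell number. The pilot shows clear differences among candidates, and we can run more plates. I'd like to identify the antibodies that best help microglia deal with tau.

Plan to reward tau lowering. Staining shows what remains after degradation, and Fcγ receptor engagement can accelerate clearance enough to leave about half the control signal. Complexes lacking that engagement can accumulate to about double, so choosing bright wells could reverse your ranking.

1. Premix tau (about 6 ng/ml) with 0.01–10 µg/ml antibody for 30–45 minutes at 37°C. Include matched isotype, tau-only and untreated wells.
2. Use a time course to find when control staining comfortably exceeds background. Even early readings may include degradation.
3. Stain a distant epitope with a non-mouse antibody, and record above-background spot area per viable cell.
4. Divide candidate by isotype within each preparation to get R. Rank on 1 − R across doses and three preparations.
5. Retest hits as D265A variants. A rebound with unchanged variable domains argues against masking.
6. Seek rescue with chloroquine, and confirm acidic delivery with pHrodo-labelled antibody. Include antibody-free and tau-free controls, respectively.

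The expected sizes come from a single culture system. Other cells or isotypes may behave differently, so let these controls establish your direction.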